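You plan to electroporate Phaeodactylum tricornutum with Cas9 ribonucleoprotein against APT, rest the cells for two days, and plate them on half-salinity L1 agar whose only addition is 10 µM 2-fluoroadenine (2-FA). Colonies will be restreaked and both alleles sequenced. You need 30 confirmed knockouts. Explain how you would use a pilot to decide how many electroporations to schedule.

Model answer: Unedited survivors might seem likely to inflate the count, but sequencing both alleles will exclude them.

The schedule rests more heavily on an untested assumption, that a plate which kills the parent and feeds the mutant must recover mutants well. Neither metabolic reasoning nor the parent's behaviour measures how many newly edited cells become colonies. A medium can therefore look satisfactory while losing many of them.

Here the pilot would understate the attainable yield, and we would book unnecessary electroporations. The correction could not be deduced: adding adenine substantially improves APT knockout recovery on 2-FA, while selection stays effective. It does so although it harms wild-type cells and the knockouts lack the enzyme that salvages it. The mechanism is unknown.

I would make the selection agar with 10 µM 2-FA and 5 µg/ml adenine. Because evidence on the size of the gain is limited, I would divide the pilot equally between supplemented and unsupplemented plates, with guide-free controls that should stay clear on both. After at least two weeks, I would multiply colonies by the fraction confirmed as edited. Doubling the supplemented half's figure estimates the knockouts per electroporation. I would divide 30 by that, round up, add a spare, and plate every run with adenine.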